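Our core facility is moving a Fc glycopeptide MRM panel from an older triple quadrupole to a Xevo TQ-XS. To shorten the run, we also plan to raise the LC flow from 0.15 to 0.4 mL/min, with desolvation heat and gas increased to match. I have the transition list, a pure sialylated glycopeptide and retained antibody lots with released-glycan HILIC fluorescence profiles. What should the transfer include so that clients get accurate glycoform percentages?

Give most of your effort to the extra heat and gas. In a StepWave-type instrument, harsher drying can strip sialic acid from glycopeptides, shifting signal into smaller glycoforms. Copying a gentle cone voltage may offer no protection, and a cone ramp can stay level throughout the damage.

1. Inject the pure glycopeptide at the new flow. Record its area, P, and the coeluting area of the form one sialic acid lighter, D. Track F = D/(D + P).

2. Test all eight high and low combinations of desolvation temperature, desolvation gas and capillary voltage, plus repeated center points. Begin near 350–450 °C, 400 L/h and 3 kV. Capillary voltage will probably matter least.

3. Fit both F and P, and select low F with usable signal. The faster flow may need more gas, so remeasure F after every increase.

4. Check whether cone and offset move F. The supporting evidence is limited to the TQ-S and a single backbone, and your model could differ.

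5. Compare the retained lots with their HILIC profiles, watching for low sialylated values.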